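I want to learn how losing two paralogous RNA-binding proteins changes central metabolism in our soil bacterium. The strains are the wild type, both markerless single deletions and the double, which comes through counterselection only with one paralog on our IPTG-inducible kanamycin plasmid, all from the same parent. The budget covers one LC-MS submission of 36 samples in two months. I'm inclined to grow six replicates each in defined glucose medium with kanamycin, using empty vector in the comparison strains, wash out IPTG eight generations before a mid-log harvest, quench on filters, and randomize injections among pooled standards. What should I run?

I needed the plasmid to make the double, but does the finished strain need it to live? Counterselection tells me only what I recovered. Biased recombination or a modest growth disadvantage could have hidden a viable mutant, so lethality is still untested. That matters because leaky expression after washout could make my double resemble a single mutant.

I'll freeze the strain, passage several cultures for about a week without kanamycin or IPTG, and replica plate for sensitive colonies. The wild type carrying empty vector will show whether this plasmid is readily lost at all. I'll verify cured clones by PCR and by sequencing them beside the parent and the plasmid-bearing strain, since a suppressor could explain their survival.

If a clean double grows in glucose medium, I'll submit six replicates of all four plasmid-free strains without antibiotic or inducer, quenched and randomized as planned, leaving twelve slots for pools and blanks. Only if curing yields no usable, suppressor-free clone will I use washout, measuring residual protein and calling those cells depleted.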